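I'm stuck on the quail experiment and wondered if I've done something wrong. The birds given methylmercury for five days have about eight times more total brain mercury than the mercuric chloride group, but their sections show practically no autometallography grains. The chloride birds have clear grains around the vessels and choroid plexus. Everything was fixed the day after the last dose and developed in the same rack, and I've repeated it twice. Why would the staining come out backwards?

You probably haven't done anything wrong, as this is the expected result so soon after dosing. Autometallography detects inorganic mercury in tiny sulfide or selenide clusters, which catalyse silver deposition. Intact methylmercury doesn't seed grains, although it counts fully in your total mercury measurement.

Methylmercury crosses the blood-brain barrier readily, giving high totals, but it must be demethylated before it stains, and six days from the first dose leaves little time for that. Mercuric chloride enters the brain poorly, but it is already inorganic and collects around vessels and in the choroid plexus, where it is concentrated enough to show. Those positive sections in the same rack, and your repeats, make a technical fault very unlikely.

The most direct check is to measure inorganic mercury and methylmercury separately in brain from both groups, ideally frozen, using HPLC-ICP-MS or selective reduction with cold vapour detection. I'd expect nearly all of it to be still organic in the methylmercury birds. A quicker, cheaper check is to stain their liver and kidney, where inorganic mercury usually builds up sooner. Grains there would support the explanation, though a blank wouldn't rule it out this early.

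If you need brain staining in the next experiment, keep the one-day group and add later ones, perhaps at two, four and eight weeks after the last dose. Treat that as a pilot, since demethylation rates vary a lot among bird species. Freeze half of each brain for speciation, fix the other half, and include undosed controls. Keep selenium intake the same across groups, because it affects how much mercury becomes stainable.

To see where the mercury is at the current time point, use laser ablation ICP-MS, which detects both forms, preferably on cryosections because paraffin processing can extract some. I wouldn't push the development much longer, as you'll mostly gain background. Your existing results are worth reporting, with the grains described as histochemically reactive inorganic mercury.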